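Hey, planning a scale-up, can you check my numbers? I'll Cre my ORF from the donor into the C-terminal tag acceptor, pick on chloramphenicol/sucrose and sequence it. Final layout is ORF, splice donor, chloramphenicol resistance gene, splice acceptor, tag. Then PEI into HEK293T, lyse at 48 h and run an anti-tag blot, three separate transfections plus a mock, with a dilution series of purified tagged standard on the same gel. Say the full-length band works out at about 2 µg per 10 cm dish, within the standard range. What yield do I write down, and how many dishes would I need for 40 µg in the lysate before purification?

In this layout, the tag joins the ORF only when the intron containing the chloramphenicol resistance gene is removed correctly. Bacterial sequence can contain cryptic splice acceptors, and their use would divert some transcripts into untagged or aberrant products. Sequencing the plasmid would not reveal that. However, the yield here is measured from the full-length, tag-positive band, so any splicing loss is already included in the 2 µg. Even substantial mis-splicing would only mean that a different construct might yield more. To make the figure wrong, an aberrant product would have to retain the tag in frame, migrate with the intended protein and account for much of the band. That combination is unlikely, because retained bacterial sequence would usually introduce a stop codon, frameshift or size change.

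The other consideration is whether the blot calibration holds. The standard and sample could transfer differently, particularly if their sizes differ greatly. With the same tag, a dilution series on the same gel, a signal within its range and a mock to identify background bands, the remaining error should be the ordinary imprecision of a quantitative blot. It justifies a modest margin without requiring a correction factor.

The yield to record is about 2 µg of full-length tagged protein per 10 cm dish, in lysate at 48 hours, with the spread across the three transfections. The requirement is 40 µg divided by 2 µg per dish, or 20 dishes, using the same cell density, DNA and PEI amounts per dish, and lysis conditions. Preparing about 24 would give a sensible cushion. Purification losses would need a separate allowance only if the target became 40 µg of purified protein.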